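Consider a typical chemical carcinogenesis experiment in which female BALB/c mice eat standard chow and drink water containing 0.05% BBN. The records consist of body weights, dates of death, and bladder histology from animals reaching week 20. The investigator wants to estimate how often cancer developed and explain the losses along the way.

A tumor is counted only if its host is examined and its site sectioned. These records therefore measure bladder cancer among survivors, usually below 20%. Yet roughly 85–90% of evaluable mice develop renal pelvic or ureteral carcinoma, making invasive upper tract disease the likeliest, though inferred, cause of wasting and frequent early deaths.

It follows that both kidneys and whole ureters need sectioning, casualties included. With P positive mice, N examined, and U unexamined, incidence lies between P/(N+U) and (P+U)/(N+U). Diet can change the site and evidence is sparse, so verify locally on a fixed chow.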